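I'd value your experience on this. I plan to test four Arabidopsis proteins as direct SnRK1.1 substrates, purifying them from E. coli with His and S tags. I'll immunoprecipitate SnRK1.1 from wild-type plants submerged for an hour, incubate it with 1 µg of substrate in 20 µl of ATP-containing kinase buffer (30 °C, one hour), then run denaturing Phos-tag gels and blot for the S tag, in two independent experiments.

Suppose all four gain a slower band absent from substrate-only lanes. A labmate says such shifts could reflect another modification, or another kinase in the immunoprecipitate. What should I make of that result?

Your labmate's two alternatives deserve different weights. Another modification is unlikely, because Phos-tag selectively retards phosphorylated proteins, your buffer supplies ATP, and washed beads lack the supplies for appreciable ubiquitination or glycosylation. Proteolysis would generally give faster bands. Lambda phosphatase should collapse the shifts if you want a demonstration.

A passenger kinase is more credible, and substrate-only lanes cannot exclude it. However, 1 µg of a 50 kDa protein is 20 pmol, so a clear shifted band means roughly a picomole or more of product. A contaminant would have to produce that on your candidates while the deliberately enriched, stress-activated SnRK1.1 did little. That is possible for an individual faint band, but less likely as the explanation for all four.

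Four positives also make me consider the shared tags, but neither the His nor the S tag contains a good SnRK1 motif.

I would read the result as phosphorylation of all four proteins in vitro, most likely by SnRK1.1, and report it as phosphorylation by immunoprecipitated SnRK1.1 complexes. To firm up the word "direct", show that a matched kinase-dead immunoprecipitate loses the activity or that activated recombinant SnRK1.1 reproduces it. Whether they are substrates in the plant remains a separate question.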